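OmpA is anchored in the bacterial outer membrane, and its survival is taken as proof that added protease has digested only the cell surface. But in leaky cells, soluble internal proteins are destroyed while OmpA persists, possibly because it is less accessible. Their loss gets misread as surface display.

Now take cultured Toxoplasma cysts, where continuous detergent washes a protein off the rim of old cysts far more readily than young ones. Staining every age identically then produces an apparent inward migration. In both cases the treatment reaches too far, and what resists it gives false reassurance about what doesn't.

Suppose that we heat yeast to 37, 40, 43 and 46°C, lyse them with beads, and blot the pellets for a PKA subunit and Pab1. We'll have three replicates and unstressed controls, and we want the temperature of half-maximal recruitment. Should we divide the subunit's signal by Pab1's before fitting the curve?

Pab1 is our OmpA, and temperature, like cyst age, may change how much survives handling. Our error would be an undercount, concentrated at the cool end, which pushes the midpoint too high. Dividing by a more resistant protein won't correct that.

Native fractionation can lose a PKA subunit from 37°C foci while keeping Pab1, probably because mild-heat associations are labile. So collect different samples before fitting anything. After stress, put half of every culture in 1% formaldehyde for an hour in ice water, then quench with 0.1 M glycine and lyse. Plot native and fixed pellet-to-supernatant ratios, each against its own unstressed control. The rescue has little testing behind it, so report a midpoint only if Pyk1 stays soluble and counts of foci support the fixed curve.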